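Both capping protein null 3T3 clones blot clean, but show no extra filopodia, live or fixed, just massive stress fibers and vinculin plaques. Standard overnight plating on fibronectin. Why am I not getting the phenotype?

My best bet is that the fibronectin is masking it. Losing capping protein increases actin assembly, and on fibronectin 3T3 cells put that actin into stress fibers and adhesions, possibly leaving the membrane too taut for filopodia to push out. On bare glass or poly-L-lysine, the nulls should attach poorly but form plenty. Two matching clones argue against a clonal quirk, and live imaging rules out fixation damage. I would work through these causes in order.

1. The surface is too adhesive. Replate nulls and parental cells sparsely on uncoated glass and poly-L-lysine (0.01% for 30 minutes, then water rinses), with laminin (10 to 20 µg/ml) and fibronectin (1 and 10 µg/ml) for comparison. Fix at 30 minutes, two hours and overnight, handling gently to keep loosely attached cells. For a quick check, film your usual cultures after adding 10 µM Y-27632 for 30 to 60 minutes. In either test, spikes emerging preferentially in the nulls support this explanation, but count only those that extend, since retraction fibers look similar.

2. The clones have adapted during expansion. If no surface works, examine parental cells on uncoated glass 72 hours after CAPZB siRNA, or use a fresh knockout pool. Spikes after acute loss would point to adaptation, and I would then use acute depletion for the assay.

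3. Your line is short of filopodial machinery. If acute loss also fails, check Ena/VASP and fascin levels and try expressing VASP, though low Ena/VASP alone need not prevent filopodia. Or switch to B16F1 cells on laminin, where the phenotype is well established.

Keep both clones, and re-express the deleted subunit. If that reverses the fibers and plaques, they are a real phenotype too.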